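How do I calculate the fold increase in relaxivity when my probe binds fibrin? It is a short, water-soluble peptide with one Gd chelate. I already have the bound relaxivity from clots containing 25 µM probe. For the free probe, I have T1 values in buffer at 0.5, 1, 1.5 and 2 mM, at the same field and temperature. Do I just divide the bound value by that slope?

A peptide chelate's relaxivity can climb with concentration, apparently because molecules associate and tumble more slowly. Your slope could therefore inflate the denominator, perhaps halving the apparent gain. Not every peptide does this, so check yours.

Extend the series down to 0.02 mM, replicating the blank and weakest solutions. Compute r1 = [1/T1 − 1/T1(buffer)]/c for every sample, using seconds and mM Gd, and plot it against log c. Divide by your slope only if those values agree within error. Otherwise, divide by the dilute plateau. Without a plateau, use the lowest reliable value and call the gain a probable minimum.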